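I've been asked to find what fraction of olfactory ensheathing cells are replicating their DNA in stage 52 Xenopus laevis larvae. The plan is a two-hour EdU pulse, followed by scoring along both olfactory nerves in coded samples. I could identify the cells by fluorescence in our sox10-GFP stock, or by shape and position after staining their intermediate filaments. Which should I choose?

A fraction depends on who gets into the denominator, and the first option lets a single label decide that. If it admits an unrepresentative group, I measure that group's behaviour and attribute it to everyone. More animals would only make the wrong figure more precise.

Here the green group could be tiny and quite unlike the sheath. Even with anti-GFP, this reporter can show only a few round cells near the nerve surface. They might be precursors, or the transgene might not follow Sox10, but nobody knows. My fraction could err either way, and I could miss replication deep in the nerve entirely.

I'll take the second option and use vimentin, which reveals the fusiform, bundle-wrapping cells, around 300 throughout a nerve. That means one hour of fixation, 300 µm horizontal slices, and two nights at 4°C in antibody at 1:250, with a nuclear stain. I'll keep flat cells of the outer sleeve separate, as they may be fibroblasts. Because experience elsewhere is mixed, I'll first stain a few transgenic nerves and check how many of the wrapping cells carry GFP.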